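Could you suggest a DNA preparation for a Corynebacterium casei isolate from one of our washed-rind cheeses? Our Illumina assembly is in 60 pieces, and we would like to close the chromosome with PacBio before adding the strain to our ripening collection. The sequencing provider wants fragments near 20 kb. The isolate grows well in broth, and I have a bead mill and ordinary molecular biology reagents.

Beads can leave only 2–8 kb pieces, and detergents alone may not open corynebacteria. Try Zymolyase: its yeast glucan target is absent, but the preparation also contains protease, which may help.

Resuspend cells from 25 ml in 2 ml containing 30 units Zymolyase 100T, 2% each SDS, Triton X-100 and Tween-80, 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A. Incubate at 50°C for 30 minutes, then 37°C for 3 hours. Gently phenol-chloroform extract and precipitate.

Evidence is limited to C. glutamicum, so pilot with and without enzyme, looking for 20 kb on a gel.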